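A proliferation screen is meant to find receptor chains that let T cells attack a tumour. You mix the cells and keep whichever chains make them divide. Unfortunately, you throw away some good killers, possibly because tumours offer too little of the extra encouragement that division takes. Whenever your evidence asks more of a cell than your question does, some true answers come back as negatives.

Try that on a plant experiment.

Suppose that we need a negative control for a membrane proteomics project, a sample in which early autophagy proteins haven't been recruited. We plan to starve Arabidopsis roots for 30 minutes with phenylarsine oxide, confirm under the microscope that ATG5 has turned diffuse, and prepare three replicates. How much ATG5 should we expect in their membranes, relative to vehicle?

You may want to say very little. But a visible spot asks for dense clustering on top of recruitment, just as the screen asked for division on top of recognition. Protein on tiny, arrested membranes probably fails that test. Subtract this control as background, and you could erase the very proteins you wanted.

What the analogy can't tell you is that membrane ATG5 actually rises with this drug, while lipidated ATG8 falls. Diffuse protein can still be bound, so the microscope places the block too early. Before calling any treatment a recruitment block, fractionate identically treated roots without detergent, pelleting the cleared extract at 137,000 × g for 20 minutes. Blot for ATG5 and ATG18 against a membrane marker, and assess ATG8 lipidation separately on a urea gel. Accept the control only if early proteins leave the pellet with their totals unchanged.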